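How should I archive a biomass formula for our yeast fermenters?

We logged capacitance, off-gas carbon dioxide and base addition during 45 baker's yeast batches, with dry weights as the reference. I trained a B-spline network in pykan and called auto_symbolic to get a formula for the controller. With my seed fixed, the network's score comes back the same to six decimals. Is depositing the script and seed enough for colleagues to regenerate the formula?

Choosing and fitting a function for each spline can apparently magnify floating-point noise, so identical runs may give near-identical formulas or useless ones. Deposit the coefficients themselves.

Run about ten seeds, repeating at least three, including the worst and your chosen one, about six times across shared and fresh processes. Save everything. On validation batches, calculate fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², from equation predictions e and network predictions n. Count values below roughly 0.5, a provisional cutoff, as failures, and check accuracy too. Alternatively, train with Chebyshev edges, which need no conversion.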